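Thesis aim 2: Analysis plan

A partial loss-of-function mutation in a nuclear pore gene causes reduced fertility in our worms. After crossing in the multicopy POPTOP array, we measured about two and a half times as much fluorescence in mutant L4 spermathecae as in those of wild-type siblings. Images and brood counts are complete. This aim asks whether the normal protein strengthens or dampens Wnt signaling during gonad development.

Most analyses would compare mean intensities and conclude that the protein dampens signaling. However, disabling the activator LIT-1 produces similar brightening here, where POPTOP can follow nuclear POP-1 upward. We will therefore measure nuclear GFP::POP-1 in spermathecae and count seam cells as an independent, though indirect, fate readout. More nuclear POP-1 together with fewer than the usual 16 cells per side would suggest that the protein aids signaling. Without agreement between localization and fate, its role stays open. Findings elsewhere vary, so we will verify lit-1 brightening under our conditions.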